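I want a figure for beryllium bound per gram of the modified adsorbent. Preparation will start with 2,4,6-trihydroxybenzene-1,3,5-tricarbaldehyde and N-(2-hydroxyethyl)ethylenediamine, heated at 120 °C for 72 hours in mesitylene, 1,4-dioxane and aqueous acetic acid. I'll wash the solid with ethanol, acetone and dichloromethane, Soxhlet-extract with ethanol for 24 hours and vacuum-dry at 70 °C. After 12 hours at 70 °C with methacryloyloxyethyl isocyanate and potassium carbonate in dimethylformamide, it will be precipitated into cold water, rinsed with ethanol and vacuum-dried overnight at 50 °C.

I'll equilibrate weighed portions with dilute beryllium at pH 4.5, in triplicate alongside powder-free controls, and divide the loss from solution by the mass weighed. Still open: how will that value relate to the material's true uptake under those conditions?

Trapped mesitylene or dioxane could add dead weight and lower your figure. However, it would have to make up about a tenth of the powder to cause a 10% error, after three solvent washes, a day of Soxhlet extraction, hours in hot DMF and two vacuum dryings. Little should survive, and traces would not compete appreciably for beryllium. DMF and water are likelier residues, but would probably contribute only a few percent, as a rough estimate.

I also wondered about dissolution. Your amine has only one primary amino group, so I would expect discrete or oligomeric condensation products, and would not assume you have a porous framework. That could cost you much of the yield during washing, and any ligand dissolving in the assay could hold beryllium in solution. Still, the powder you weigh will have had its amine and hydroxyl groups at least partly capped, precipitated from water and survived an ethanol rinse. Those steps select against readily soluble material, so a large assay loss seems unlikely.

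Finally, leftover carbonate or basic sites could raise the pH and precipitate beryllium hydroxide, which powder-free controls would miss. That requires a drift towards roughly pH 5.5 to 6, depending on concentration. The water quench should remove most of the carbonate, and holding the suspension at pH 4.5 keeps dilute beryllium dissolved. Read the final pH, since an unbuffered solution can drift.

Your value should therefore be a fair estimate of the true uptake under those conditions, perhaps a few percent low from residual moisture or solvent. Subtract the final sample concentration from the final control concentration, multiply by volume and divide by dry mass. Report it with the equilibrium concentration, pH and adsorbent dose, because uptake from dilute solution need not be the maximum capacity.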